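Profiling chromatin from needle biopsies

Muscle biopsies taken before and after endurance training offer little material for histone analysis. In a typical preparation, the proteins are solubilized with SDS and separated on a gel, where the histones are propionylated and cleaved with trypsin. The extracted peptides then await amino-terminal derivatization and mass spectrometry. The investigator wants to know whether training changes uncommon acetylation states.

Gel-extracted peptides need stronger labeling conditions than the standard in-solution recipe provides. In a fume hood, combine 10 µl of peptides buffered at pH 8.5 with 3 µl of newly prepared 5% (v/v) phenyl isocyanate in acetonitrile. Allow 90 minutes at 37 °C. The standard hour with 1% stock leaves part of the material unlabeled, weakening the peaks that reveal uncommon marks, and extending that hour should not be assumed to cure it. Because supporting evidence is limited, check for residual unlabeled peptides in a spare gel digest before committing the biopsies.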